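**Interpreting selected populations**

The Pitx3-eGFP reporter is meant to deliver dopamine neurons from dissociated mouse midbrain. It also lights up neurons that appear to use glutamate or GABA instead. Pooled measurements can therefore suggest that dopamine neurons express more of these other transmitters' genes than they do.

Similarly, the mpeg1.1:GFP reporter is used to collect macrophages from zebrafish larvae, but other immune cells express it as well. A shift in their numbers can masquerade as gene regulation in macrophages. In each case, an incompletely surveyed label merges distinct populations.

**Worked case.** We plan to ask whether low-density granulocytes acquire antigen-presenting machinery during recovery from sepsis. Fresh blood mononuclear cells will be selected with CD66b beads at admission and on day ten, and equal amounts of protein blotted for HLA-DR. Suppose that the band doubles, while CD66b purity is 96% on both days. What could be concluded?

A bulk signal is being assigned to one cell type on the strength of one label, so it may belong to any cell sharing that label. CD66b stands where the reporters stood, and HLA-DR where the misassigned genes did. More monocytic cells, or more HLA-DR on those cells, could strengthen the band with no change in granulocytes.

The steady purity excludes neither explanation. In sepsis, CD66b-low CD14⁺CD15⁻ monocytic cells can accompany CD66b-high granulocytic cells through both the beads and the gate. Conclude only that HLA-DR rose in a CD66b-enriched preparation that may include both, and whose few CD66b-negative cells could also contribute to the band. To locate the change, stain each preparation for viability, CD66b, CD14, CD15 and HLA-DR. Separate the subsets by CD66b against CD14, and report each one's share and HLA-DR level on both days.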